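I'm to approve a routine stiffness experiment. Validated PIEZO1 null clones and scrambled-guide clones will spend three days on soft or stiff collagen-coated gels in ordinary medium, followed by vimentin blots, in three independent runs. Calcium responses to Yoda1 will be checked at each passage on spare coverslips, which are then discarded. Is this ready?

A quick agonist test sits beside a slow protein endpoint, which makes me pause. Given days, a compound can act beyond its intended target. Yoda1's late effects often vanish with PIEZO1 loss, but labs get mixed results, and I would check each one before assigning it to the channel.

For that problem to arise, though, the harvested cells must have met the compound. Mine never do. Yoda1 touches only the spare coverslips, so it cannot contribute to vimentin on the gels. The plan already compares the stiffness response directly between genotypes.

I'll approve it as written and analyse whether the soft-to-stiff change differs between null and control clones.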